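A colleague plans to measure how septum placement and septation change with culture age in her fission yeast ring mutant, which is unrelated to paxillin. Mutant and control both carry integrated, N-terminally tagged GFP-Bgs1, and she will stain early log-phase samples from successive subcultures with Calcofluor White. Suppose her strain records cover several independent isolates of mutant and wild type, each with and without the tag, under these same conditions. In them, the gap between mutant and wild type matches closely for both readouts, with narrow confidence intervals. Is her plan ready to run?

Start with the strain records, because they establish whether the tagged mutant represents the untagged one. Here it does. The difference from wild type is the same with and without GFP-Bgs1, the intervals are narrow, and the agreement holds across independent isolates for the two readouts she wants.

This deserves a look because putting the same tag in mutant and control does not guarantee that its effect cancels. In pxl1Δ cells, GFP-Bgs1 partially suppresses ring sliding and septation defects, so the size of those defects has to come from strains with untagged Bgs1. The fusion can also partially rescue the shape and slow ring constriction of rng2ΔIQ cells. The bias depends on the pairing of fusion and mutant, however, and her records already contain the comparison that would have exposed it in hers.

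She can follow the usual procedure:

1. Grow mutant and control side by side, sampling each subculture in early log phase.
2. Stain with Calcofluor White at 50 μg/ml.
3. Measure cell length L and the distance d from the septum to the nearest tip.
4. Calculate percent offset as 100 × (L/2 − d)/L, and report the fraction of septa above 10%.
5. Count singly septated and multiseptated cells separately.
6. Compare mutant with control at each sampling point, and give the genotypes in the report.

The agreement in her records covers septum offset and septation. It would not validate a readout that needs the fusion, such as Bgs1 arrival time, which she would have to report as a measurement in the GFP-Bgs1 background. Her present plan asks for nothing of that kind.

There is no reason to build more strains or adjust the numbers. She should run the experiment as planned with the tagged pair.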